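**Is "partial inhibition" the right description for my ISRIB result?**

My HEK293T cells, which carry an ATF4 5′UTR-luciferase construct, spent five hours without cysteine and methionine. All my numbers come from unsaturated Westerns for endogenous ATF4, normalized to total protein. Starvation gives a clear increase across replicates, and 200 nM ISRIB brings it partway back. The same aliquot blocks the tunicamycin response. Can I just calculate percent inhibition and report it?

Yes. The risk with this starvation arises when people infer protein levels from luciferase, which ISRIB can push to baseline while ATF4 itself remains partly induced. You measured the endogenous protein directly, so the construct plays no part in your estimate.

For each replicate, take 100 × (starved − starved with ISRIB)/(starved − fed), using your normalized bands. Give the mean and its spread, along with the dose and time. Your induction is clear, and your tunicamycin control shows that the aliquot works, so "partial inhibition of ATF4 induction" is the right description.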